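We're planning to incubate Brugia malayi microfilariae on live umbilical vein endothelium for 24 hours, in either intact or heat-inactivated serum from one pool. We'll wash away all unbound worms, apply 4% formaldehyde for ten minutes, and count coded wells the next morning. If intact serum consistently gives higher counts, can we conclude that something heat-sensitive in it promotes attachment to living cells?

You will be drawing conclusions about living material from chemically processed samples. Processing can distort a comparison when it generates the outcome being scored, especially if it inflates the baseline. Endothelium fixed before worms are added can capture at least ten times as many, possibly because its surface is altered. Laboratories differ on this, so check it against live and verified azide-inactivated cells if you ever need an inactive monolayer.

For that increase to occur, however, free worms must encounter a fixed surface. Yours attach to living cells, and the unbound ones are gone before formaldehyde arrives. However sticky the monolayer then becomes, it has no more worms to collect.

So yes, that result would support a heat-sensitive serum factor promoting attachment. Wash, fix and count as planned, and report the ratio between sera across independent experiments.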